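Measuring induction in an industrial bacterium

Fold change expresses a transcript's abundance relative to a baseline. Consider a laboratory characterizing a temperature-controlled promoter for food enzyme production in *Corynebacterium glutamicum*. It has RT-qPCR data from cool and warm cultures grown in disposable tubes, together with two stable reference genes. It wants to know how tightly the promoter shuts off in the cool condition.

It is tempting to attribute all transcript in the cool culture to promoter leakiness. However, the container can itself be a stimulus. In *Rhodococcus equi*, some plastics increase vapA mRNA many tens of times at 30°C, enough to reduce a contrast of hundreds to a few fold. Reference genes cannot correct this, because the extra transcript is really there.

The baseline should therefore be established in glass. Specify glass for starters and experimental cultures, grow three independent cultures at each temperature, and keep pH and harvest phase alike. To qualify a disposable tube, grow several from one lot beside glass at the cool temperature, with the same fill and agitation. Accept the lot if the difference lies within the variation among replicates, and note its number. Approval does not extend to the next lot, since one may induce consistently, another sporadically and a third never.

Evidence for this effect is narrow, and its mechanism is unknown. For *Corynebacterium*, vessel material is a variable to test before calling the promoter leaky.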